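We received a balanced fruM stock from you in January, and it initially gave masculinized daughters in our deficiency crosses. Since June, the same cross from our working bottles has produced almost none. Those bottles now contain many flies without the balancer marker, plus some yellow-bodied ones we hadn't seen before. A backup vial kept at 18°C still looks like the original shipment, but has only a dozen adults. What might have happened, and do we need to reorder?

Your working bottles were probably contaminated by stray flies, which would explain the yellow bodies, the missing balancer and the dilution of fruM. You shouldn't need to reorder if the backup tests well.

1. Discard the working bottles and treat results since June, and shortly before, as suspect.
2. Move the backup adults to fresh, yeasted food at 25°C, checking their markers and that both sexes are present. A dozen is usually plenty. Flip every three days and keep the original vial.
3. Repeat the deficiency cross with a few males from the next generation. Non-balancer daughters should be masculinized as before.
4. Keep two separately handled copies and check markers at each flip.

Reorder if there are no larvae within about ten days, yellow flies appear, or the test fails.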